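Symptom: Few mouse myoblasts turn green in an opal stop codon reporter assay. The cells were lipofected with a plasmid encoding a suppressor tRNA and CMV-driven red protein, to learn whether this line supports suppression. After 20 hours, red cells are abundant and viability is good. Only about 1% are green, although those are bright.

Concluding that myoblasts support suppression poorly could blame the cells for a fault in the plasmid. An active Pol II marker beside a Pol III gene can leave severalfold fewer cells with detectable tRNA activity. Neither plentiful red cells nor bright green ones exclude this.

To diagnose it, transfect matched molar amounts of the following, topped up with promoterless filler:

- Use the present plasmid as the baseline.
- Use a tRNA-only plasmid, free of mammalian resistance cassettes, to reveal what the cells can do.
- Mix that plasmid with a separate marker to test the remedy.
- Disable the marker's promoter without changing plasmid length to separate activity from size.
- Use the marker alone to define background.

Count green cells out of all live cells, both early and at your endpoint. If removing or silencing the marker raises that percentage, adopt the two-plasmid mixture once it proves comparable. Where one vector is required, try a weaker promoter. Inverting the cassette is unlikely to work. This behavior is known from one human line, so let these controls decide for mouse cells.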